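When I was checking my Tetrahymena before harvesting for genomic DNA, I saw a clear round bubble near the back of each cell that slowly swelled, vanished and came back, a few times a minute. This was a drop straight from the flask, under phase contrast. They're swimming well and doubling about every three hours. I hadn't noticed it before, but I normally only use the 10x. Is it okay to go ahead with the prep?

Yes, go ahead. That's the contractile vacuole, which collects excess water and expels it near the back of the cell. A few cycles a minute is normal, and it's easy to overlook at 10x. With good swimming and a three-hour doubling time, your culture sounds healthy, so harvest as usual.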